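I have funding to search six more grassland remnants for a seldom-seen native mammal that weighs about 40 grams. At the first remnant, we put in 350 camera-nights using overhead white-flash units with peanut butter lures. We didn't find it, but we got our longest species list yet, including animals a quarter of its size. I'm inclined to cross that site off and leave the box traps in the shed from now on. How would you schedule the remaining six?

Start at a site your animal certainly occupies. The method giving the longest species list can still largely miss the one you want.

Alternate cameras and box traps there, removing the lures from cameras on trapping nights. Published comparisons disagree, so you need this local check. For each device, calculate p as independent target detections per working night. Choose the better device and allow at least ln(0.05)/ln(1 − p) trap-nights per remnant, across several sessions, for a nominal 95% detection chance. If cameras need far more than 350 nights, the first remnant remains unresolved.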